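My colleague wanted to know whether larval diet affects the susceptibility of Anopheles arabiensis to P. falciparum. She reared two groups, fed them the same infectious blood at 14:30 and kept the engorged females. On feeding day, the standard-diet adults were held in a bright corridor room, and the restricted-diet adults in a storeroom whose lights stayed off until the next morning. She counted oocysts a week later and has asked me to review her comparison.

The comparison cannot isolate diet, because the restricted group also spent the hours around its meal in darkness. In An. coluzzii, that raises oocyst prevalence and intensity, and neither simultaneous feeding nor selecting engorged females can be trusted to remove the effect. I would expect the storeroom to push infection upwards, either mimicking or masking a dietary effect. Adding room to the model will not help, since each room held only one diet.

She should repeat the feeds with both diets in each room, in identical enclosures checked for temperature and humidity. All cups should have three hours of darkness first, foil during the meal, and about 18 hours in an opaque container before the 12:12 cycle resumes. She can then model prevalence as binomial and counts as negative binomial, with diet fixed and feed and cup random.

The lighting effect is unconfirmed in An. arabiensis. She can test it over several feeds by dividing one diet group between dark and lit cups in one incubator and comparing meal sizes in a subsample.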